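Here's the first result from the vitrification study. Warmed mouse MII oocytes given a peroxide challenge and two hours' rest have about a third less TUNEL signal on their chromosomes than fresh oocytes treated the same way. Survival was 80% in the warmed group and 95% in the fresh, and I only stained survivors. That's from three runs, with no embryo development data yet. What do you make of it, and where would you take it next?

It's worth following up, but I wouldn't yet read it as protection or better repair. My first suspicion is survivor selection, since vitrification may remove the oocytes most vulnerable to peroxide. To explain the whole effect, though, the extra oocytes lost would have needed nearly three times the fresh group's mean signal. Check this today by dropping the brightest 16% of fresh oocytes from each run. If the gap survives, selection alone is unlikely to explain it.

The other main possibilities are that warmed oocytes take less damage initially, or that altered chromatin labels less well. Next I'd compare fresh, vitrified and cryoprotectant-only oocytes, each unchallenged, immediately after peroxide and after two hours' rest. Equal starting signals followed by a steeper fall would suggest faster repair, whereas a lower start points to reduced damage or detection. DNase controls and an alkaline comet assay would help separate those.

Aim for 20 to 30 oocytes per condition in three or four runs, scored blind, with the run as your replicate. Allow two hours after warming, match time since hCG, and record deaths at each step. Make peroxide fresh and apply it in pyruvate-free medium, because pyruvate scavenges it.

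If the difference holds, test blastocyst development using ICSI, which bypasses zona hardening, and report yield per starting oocyte.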